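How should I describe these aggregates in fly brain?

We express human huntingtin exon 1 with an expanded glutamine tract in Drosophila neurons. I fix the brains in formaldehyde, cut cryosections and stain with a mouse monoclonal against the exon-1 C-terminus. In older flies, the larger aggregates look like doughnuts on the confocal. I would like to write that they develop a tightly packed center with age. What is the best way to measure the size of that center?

Best answer: Stain a second epitope before measuring it. The hole shows where your clone gives no signal, and another antibody against the same proline-rich domain may fill it.

Combine your mouse antibody with one against the pure proline repeats from a different host. Skip retrieval, which could change the pattern under test, and include flies without the transgene. Try several repeat clones, since one failure means little. Plot both channels along lines through aggregate centers, and classify every object seen in either channel as ringed, filled or unlabeled for each antibody.

If the new antibody fills your doughnuts, IgG can get inside, and you can report that epitope availability differs between edge and interior. If every clone gives doughnuts, poor penetration, masking and epitope loss all remain possible. For now, write only that the C-terminal epitope was detected at the rim, a pattern known to vary by clone.

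The evidence is mostly qualitative and comes from cultured human cells and one mouse model, so your co-stain will show whether it holds in flies.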